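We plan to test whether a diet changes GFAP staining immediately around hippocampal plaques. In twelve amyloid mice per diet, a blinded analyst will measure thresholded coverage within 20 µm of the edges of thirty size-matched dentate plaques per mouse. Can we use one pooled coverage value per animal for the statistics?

Most people would worry about counting plaques as independent replicates, but one value per mouse avoids that.

Pooling raises another question, because a local change can vanish when added to tissue that behaves differently. Across a whole plaque-bearing hippocampus, GFAP loss far from plaques can outweigh the clusters and leave coverage below wildtype. Labs disagree on this, so anyone outlining the entire structure should check clustered and total coverage by subregion.

That cancellation needs distant tissue inside the measured area. Your measurements stop 20 µm from each plaque, within one subregion, so the distant tissue never enters your number. You are measuring exactly the zone your question concerns.

Go ahead as planned. For each mouse, divide summed positive area by summed measured area and multiply by 100. Compare diets with twelve values per group, accounting for litter and shared cages.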